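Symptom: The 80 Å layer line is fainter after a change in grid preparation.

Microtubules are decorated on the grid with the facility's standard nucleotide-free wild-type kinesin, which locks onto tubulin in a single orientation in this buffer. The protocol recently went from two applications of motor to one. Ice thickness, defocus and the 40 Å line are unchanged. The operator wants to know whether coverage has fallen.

Most people would first add more motor, and that is right here. A faint line misleads when a mutation or nucleotide lets attached heads wobble, in which case coverage must come from real-space density and co-sedimentation. This motor holds one orientation and only its delivery has changed, so read the loss as empty sites.

Restore the second application, freeze fresh grids and compare summed power spectra with earlier saturated ones, using equal segment counts. If the line remains faint, raise the motor concentration until its intensity levels off.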